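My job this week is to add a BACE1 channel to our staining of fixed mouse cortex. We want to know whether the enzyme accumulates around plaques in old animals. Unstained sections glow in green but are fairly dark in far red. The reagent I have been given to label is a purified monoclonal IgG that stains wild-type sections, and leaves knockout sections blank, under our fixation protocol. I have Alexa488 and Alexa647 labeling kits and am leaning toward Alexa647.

Is there any reason to pass up the darker channel? There would be if I were labeling a small inhibitor. In that case the dye is roughly as large as the molecule carrying it and acts as part of the ligand, even on a solvent-exposed linker. Alexa647 can then weaken binding enough for staining to fail in fixed material, and I would start with Alexa488 and measure the conjugate's potency.

But my reagent is an IgG. It weighs about 150 kDa against roughly 1 kDa for the dye, and at ordinary labeling levels most dye molecules sit well away from the antigen-binding sites. The concern about small ligands does not apply, so I can choose by tissue background.

Alexa647 it is. I will follow the kit, remove free dye, check that the degree of labeling falls in the recommended range, and titrate on spare sections. With the usual unstained and knockout controls imaged at the same settings, I can go on to measure signal around the plaques.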